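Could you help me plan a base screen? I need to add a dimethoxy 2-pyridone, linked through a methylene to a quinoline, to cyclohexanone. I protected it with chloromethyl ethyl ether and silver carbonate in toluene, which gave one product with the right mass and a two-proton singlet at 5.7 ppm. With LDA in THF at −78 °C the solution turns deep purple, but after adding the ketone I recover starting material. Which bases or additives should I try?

Postpone the screen, because you probably protected nitrogen. Silver's usual oxygen preference can reverse with this reagent, and the N-isomer can turn purple without adding to ketones. Your mass and singlet fit both isomers, so check the protecting group's acetal-type carbon: about 91 ppm means oxygen, and 71–78 ppm means nitrogen.

If it is nitrogen, treat unprotected pyridone in dry DMF (0.3 M) with DIPEA (2 equivalents) and the carcinogenic chloroether (3 equivalents) for 3 hours at room temperature in a hood. Precedent is thin, so verify the separated O-ether before retrying LDA.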